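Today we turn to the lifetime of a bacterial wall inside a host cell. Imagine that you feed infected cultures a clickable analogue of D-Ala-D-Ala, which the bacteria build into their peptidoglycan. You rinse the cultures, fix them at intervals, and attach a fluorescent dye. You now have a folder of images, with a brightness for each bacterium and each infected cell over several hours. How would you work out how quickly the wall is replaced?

Most of you would fit a decay curve, which assumes that labeling ended at the rinse. But free probe and labeled precursors can stay behind and go on supplying the wall. Think of a sink with the tap running, where a steady water level says little about the drain. With input I and turnover constant k, label settles near I/k. The total holds, and each bacterium's share halves every generation, exactly as if the wall were permanent. Even a flood of unlabeled dipeptide may barely reduce the input.

So first find a fast, reversible way to close the tap. In Chlamydia, use the MreB inhibitor MP265 at 125 µM, or the more toxic A22 at 75 µM. Species that build septa without MreB may need something else. Avoid β-lactams, which allow incorporation, and D-cycloserine, which boosts it. Give your inhibitor together with probe and verify that labeling fails.

Second, pulse fresh cultures, wash, and divide them among inhibitor, vehicle, and excess D-Ala-D-Ala. Fix at 0, 5, 15, 30, 45 and 60 minutes, and every hour afterward.

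Third, reopen the tap. Remove the inhibitor from extra wells after an hour, add no probe, and fix 30 and 60 minutes later. If signal comes back, the bacteria are active and have a reservoir, whether stored or recycled. Stronger recovery with D-cycloserine supports that reading.

Fourth, subtract background and integrate fluorescence over each inclusion or infected cell, so that division cannot dilute it. Fit the inhibited series to L(t) = A·exp(−kt) + C. Your half-life is ln(2)/k.

Finally, rule out lysis and cell loss with a counterstain and a viability assay, and try a second inhibitor. Call your result label loss during synthesis arrest, because the drug could affect degradation.

The evidence here comes from Chlamydia's narrow ring, and a full sacculus may really be long-lived. If blocked and ordinary chases agree, the ordinary one will do.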